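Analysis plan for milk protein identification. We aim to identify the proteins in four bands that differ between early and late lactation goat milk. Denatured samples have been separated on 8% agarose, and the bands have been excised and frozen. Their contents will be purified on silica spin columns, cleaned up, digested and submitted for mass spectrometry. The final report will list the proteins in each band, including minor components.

Minor components could be missed if we copy DNA extraction, because protein apparently binds silica but then resists elution. We will therefore add fresh DTT to 1% before heating the slices in 5 M NaI and 1 M NaCl, final, just below pH 5. Reductant added only at elution is insufficient. Columns will be rinsed with absolute ethanol and eluted with 0.1% SDS in 20 mM Tris, pH 8, with SDS removed before digestion. Because supporting evidence is limited, we will first measure recovery of a known load with and without DTT.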